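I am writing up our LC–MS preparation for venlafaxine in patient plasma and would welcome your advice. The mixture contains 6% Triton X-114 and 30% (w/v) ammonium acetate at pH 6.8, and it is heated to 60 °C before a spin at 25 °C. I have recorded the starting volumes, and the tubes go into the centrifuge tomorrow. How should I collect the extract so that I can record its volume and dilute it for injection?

The usual practice is to decant and keep whatever stays behind, but with this much salt you may be keeping two phases. The surfactant can lie on a second aqueous layer, which adds volume and salt while diluting your venlafaxine. Layer order varies with conditions, so look at one tube before pouring. If the viscous phase is in the middle, decant the top, then slide a microsyringe to the base and gently remove the bottom liquid. Record the volume of the surfactant that remains, and add your solvent last.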